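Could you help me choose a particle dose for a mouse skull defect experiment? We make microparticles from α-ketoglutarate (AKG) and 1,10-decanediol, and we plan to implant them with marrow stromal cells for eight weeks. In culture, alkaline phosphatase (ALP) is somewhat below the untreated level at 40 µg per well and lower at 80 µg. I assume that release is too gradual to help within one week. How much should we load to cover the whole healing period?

The usual approach is to keep the slowly degrading polymer and load more, but every extra AKG brings an extra diol into cells that engulf the particles. Decanediol particles can suppress osteoblast differentiation and heighten macrophage inflammation. Slow release alone would not explain ALP falling below baseline, so reformulate before choosing an implant dose.

First, switch to the better tolerated 1,8-octanediol, whose particles favor differentiation. React it 1:1 with AKG under vacuum at 120 °C for 36 hours. Including 6 kDa polyethylene glycol, equal in mass to the AKG, adds hydrophilicity and activity.

Second, probe-sonicate the emulsion for two minutes to get particles near 100 nm, and titrate around 20–30 µg per well in 24-well plates.

Third, advance only if ALP and mineralization in your stromal cells surpass untreated, free-diol and size-matched PLGA wells. Check macrophage cytokines with and without lipopolysaccharide, expecting little change.

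Finally, pilot the dose in mice, since the diol ranking comes from limited culture evidence. Keep the transplanted cells or add BMP2, because repair by these particles alone is unproven.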